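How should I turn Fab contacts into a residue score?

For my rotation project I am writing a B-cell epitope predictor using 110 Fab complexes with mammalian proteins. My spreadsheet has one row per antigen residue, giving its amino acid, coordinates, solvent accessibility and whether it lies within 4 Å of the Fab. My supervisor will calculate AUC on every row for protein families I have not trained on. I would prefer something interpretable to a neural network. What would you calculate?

Epitopes have much the same composition as other protein surface, whereas surface and core differ sharply. Since every row counts towards your AUC, that larger difference provides much of the usable signal.

So leave the accessibility column alone while building your table. Compare contact rows with all other rows, including buried ones, using L(a) = log[p_contact(a)/p_other(a)] for amino acid a. Use pseudocounts and give redundant sequences less weight. For each residue, add up (1 − 0.8d/k)L over everything at a Cα distance d up to k. Tune k between 4 and 28 Å on training families, and expect a wide radius to do well.

You might be inclined to delete inaccessible rows and let accessibility handle burial afterwards. That leaves the sum with only a faint contrast to work from, and the extra term does not buy everything back. Blend exposure into the unfiltered sum instead, expecting a slight gain.

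When interpreting the values, remember that they partly reflect surface preference. Should your supervisor switch to scoring exposed rows only, test both tables that way, because either might win.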